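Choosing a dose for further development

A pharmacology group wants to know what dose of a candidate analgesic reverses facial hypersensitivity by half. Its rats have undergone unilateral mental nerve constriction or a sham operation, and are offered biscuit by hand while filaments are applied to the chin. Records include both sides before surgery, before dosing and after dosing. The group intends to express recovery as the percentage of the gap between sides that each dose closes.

A quick calculation could yield an effective dose for hypersensitivity that never existed. The uninjured threshold can approximately double in the weeks after constriction, opening a gap although the injured side is unchanged. The evidence comes from one laboratory and the cause is unsettled, so examine your own records in three stages.

First, confirm that the thresholds were measurable. Rats taught to rear and feed continuously from the fingers present the chin well, but withdraw at around 16–32 g on average. Filaments must extend to 40 g. A 15 g limit truncates both baselines and recovery, and such measurements need repeating.

Second, compare each side with its presurgical value and with shams. If the injured threshold has not dropped, there is no demonstrated mechanical hypersensitivity to reverse.

Third, where it has dropped, calculate percentage reversal from that side alone as 100 × (postdose − predose)/(presurgical − predose). Plot this against log dose, alongside vehicle controls, and estimate the dose giving 50%. Hold fasting and rewards constant, since a compound that changes appetite could shift thresholds without relieving pain.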